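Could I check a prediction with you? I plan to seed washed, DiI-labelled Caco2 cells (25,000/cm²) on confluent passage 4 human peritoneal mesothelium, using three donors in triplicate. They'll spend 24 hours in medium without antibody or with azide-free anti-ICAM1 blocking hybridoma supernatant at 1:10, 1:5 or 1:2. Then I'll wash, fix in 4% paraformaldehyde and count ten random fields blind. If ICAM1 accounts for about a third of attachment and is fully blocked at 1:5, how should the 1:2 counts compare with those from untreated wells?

Once ICAM1 is fully blocked, extra antibody has no further specific attachment to remove. Going from 1:5 to 1:2 raises the supernatant from 20% to 50% of the medium, so the question is whether anything else in it would change the counts.

Added protein or buffer might reduce adhesion nonspecifically. Hybridoma supernatant typically contains roughly 10 to 50 µg/mL of antibody, giving 5 to 25 µg/mL at 1:2. That is under one percent of the roughly 4 mg/mL of protein in medium with 10% serum. The vehicle is itself isotonic culture medium and contains no azide, so an appreciable effect is unlikely.

Spent medium could also leave the cells short of nutrients. Even if the supernatant contained no glucose, the fresh half would supply roughly 3 to 12 µmol in a 1 mL well. Around 200,000 cells would use roughly 1 to 2 µmol in 24 hours. Carried-over lactate, perhaps 5 to 15 mM, is generally tolerated for a day in buffered medium.

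Nor should the antibody run out. Even a million ICAM1 molecules per cell would amount to about 2 × 10^11 sites, against at least 2 × 10^13 antibody molecules per mL. That hundredfold excess comfortably covers a day of receptor turnover.

The 1:2 counts should therefore be about two thirds of the untreated counts, essentially the same as at 1:5. A donor giving 90 cells per field untreated should give about 60 at both dilutions, with the remaining attachment mediated by other molecules, such as integrins binding matrix.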